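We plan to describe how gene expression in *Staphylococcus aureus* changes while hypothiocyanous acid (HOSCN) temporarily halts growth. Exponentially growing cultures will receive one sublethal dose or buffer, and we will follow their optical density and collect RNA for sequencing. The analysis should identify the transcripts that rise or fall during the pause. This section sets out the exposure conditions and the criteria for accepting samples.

The usual approach is to treat cells in RPMI so that rich broth cannot quench the oxidant, but this may leave us with no pause to study. Mid-log strain COL shows no notable delay even at 250 µM HOSCN in RPMI containing 0.75 µM FeCl2 and 2 mM glutamine. In LB, it pauses for about one hour at 135 µM and two hours at 250 µM, then grows at its normal rate. The reason is unknown. We will therefore work in LB, as follows.

1. We will generate HOSCN freshly with lactoperoxidase, remove the enzyme by filtration, and measure bleaching of 2-nitro-5-thiobenzoate. For a 1 cm path, molarity is ΔA412 × dilution factor / (2 × 14,150).

2. For COL at an OD540 of 0.5, the dose will be 176 µM, which is workable though not shown to be optimal. Any other strain or density will first receive 0, 94, 136, 176 and 250 µM, and we will select a recoverable delay that extends past harvest.

3. Three independent LB cultures will be grown to the chosen density and split. One half of each will receive HOSCN and the other an equal volume of buffer.

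4. We will plate for viable counts before treatment and at 30 minutes, when RNA will be harvested. The remaining culture's density will be followed for about four hours.

5. Samples will qualify for sequencing when growth pauses and recovers, harvest counts are no lower than pretreatment counts, and the HOSCN reductase gene *merA* is induced. Counts are required because regrowth can conceal partial killing. For COL in LB, we expect roughly 30-fold induction by Northern blot and later around 100-fold by RNA-seq.

The primary analysis will compare each qualifying 30-minute LB sample with its own buffer control, treating the parent culture as a blocking factor.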